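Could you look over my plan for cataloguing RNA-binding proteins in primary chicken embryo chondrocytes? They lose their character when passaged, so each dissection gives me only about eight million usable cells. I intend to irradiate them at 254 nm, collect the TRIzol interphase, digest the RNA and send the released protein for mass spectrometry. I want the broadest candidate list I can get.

With so few cells, change the crosslinker. UV probably links only a small fraction of bound protein, and mild formaldehyde recovers much more.

Fix in 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. Perform three TRIzol and chloroform separations, keeping the interphase each time. Precipitate with methanol, resuspend in 100 mM triethylammonium bicarbonate with 1 mM MgCl₂ and 1% SDS, and heat at 95 °C for 20 minutes. Cool, digest with RNase A/T1 through the night, separate again and precipitate protein from the organic phase.

The evidence comes from HEK293T cells and a few markers, so spend one dissection on a pilot. Blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations, using antibodies that recognize chicken proteins. Look for RNase-dependent recovery of a known binder such as SRSF1, with histone H3 and actin excluded. Do not assume stronger fixation would stay as clean.

Formaldehyde can also capture indirect partners, so save UV for confirming that your best candidates touch RNA.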